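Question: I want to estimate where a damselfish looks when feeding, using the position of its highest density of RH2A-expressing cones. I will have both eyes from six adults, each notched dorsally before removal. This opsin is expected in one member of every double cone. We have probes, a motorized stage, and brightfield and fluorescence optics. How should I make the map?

Best answer: People usually fret about losing orientation, but your notches take care of that.

Think instead about what the tissue must endure before you count it. Treatments that open a specimen to a label can also dislodge its most exposed parts, while the remainder gives a convincing signal. Yeast researchers meet this when they capture RNA–DNA hybrids from extracted DNA: a control gene looks fine, yet hybrids at a newly activated gene go undetected, probably because they fall apart during preparation.

Your exposed parts are the cones. Wholemount in situ hybridization can lower their apparent density, probably by detaching some. Because the loss is patchy, the densest surviving region may lie away from the true peak, and you would infer the wrong line of sight.

Use hybridization to identify the cones, and a fixed, unhybridized retina to count them. Hybridize one eye per fish, and check in intact patches across all regions that virtually every double cone has one RH2A member. Mount the other retina photoreceptor side up and count double cones by shape at about 200 systematic random sites, sampling more finely near the peak. If the identity check holds, each pair represents one RH2A cell. Smooth with a Gaussian kernel matched to your grid spacing, and take the viewing direction from that map.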